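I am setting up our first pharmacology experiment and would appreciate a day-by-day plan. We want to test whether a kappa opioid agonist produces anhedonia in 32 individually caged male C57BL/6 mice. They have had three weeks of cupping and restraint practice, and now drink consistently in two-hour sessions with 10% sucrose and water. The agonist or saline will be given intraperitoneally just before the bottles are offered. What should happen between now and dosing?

Set aside about two weeks, mostly to get the mice used to real injections. Despite restraint practice, an unfamiliar injection can lift water intake from almost nothing to around half a milliliter while sucrose intake stays much the same. That can take fifteen to twenty points off preference, which looks just like the anhedonia you expect.

1. On days 1 to 4, run sessions without injections. Record water and sucrose separately, and subtract the loss from bottles on an empty cage, since drip can rival true water intake. Calculate preference as 100 × sucrose / (sucrose + water), and note the ranges for water and preference.
2. From day 5, inject every mouse with saline immediately before its session, using the volume planned for the agonist. Do this every day up to dosing, and arrange weekend cover. With injections every other day, water can keep jumping after each one while looking normal in between.
3. Plot water intake after each injection and let it decide your dosing date. Look for three days in a row with water and preference back in the ranges from step 1. If water remains high, keep going. Do not accept stable sucrose, stable total fluid or a normal day off as evidence, because all can occur in mice that still react.
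4. Average the last saline sessions for your baseline. The next day, give the agonist to a randomly chosen half and saline to the others.
5. Compare the groups on each volume before turning to preference. Reduced sucrose intake and preference under the agonist, with steady controls, would fit your hypothesis. A fall caused only by extra water would not establish it. If both groups drink more water, resume daily saline and test again.

The support for this schedule is limited. Stress is only the presumed cause, daily spacing has not been separated from simply having more injections, and the three-day criterion is a judgment call. Your own saline records will show whether it is working.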